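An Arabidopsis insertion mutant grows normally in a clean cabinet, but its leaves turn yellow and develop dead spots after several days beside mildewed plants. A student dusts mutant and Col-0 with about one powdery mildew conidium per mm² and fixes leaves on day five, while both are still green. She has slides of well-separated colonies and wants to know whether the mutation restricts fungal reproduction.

**Question 1. Would equal conidiophore counts per colony rule out resistance?**

No. Mildew needs living cells, and these leaves were fixed before visible necrosis. A light inoculum can make lesions later and weaker, so the fungus may grow normally throughout the assay even on a resistant mutant.

**Question 2. Which experiment should she add?**

She should inoculate both genotypes together at roughly 100 conidia/mm² and harvest on day seven, checking that lesions appeared about three days earlier. After trypan blue staining, she should count mature conidiophores in five random 0.16 mm² fields per leaf, using at least ten plants per genotype. Dead and empty fields stay in. Colonies will have merged, so each leaf's total is divided by 0.8 mm². The inoculation should then be repeated independently.

**Question 3. Why keep a sparse set?**

It tests for early resistance. Normal early colonies with reduced late sporulation suggest resistance that acts late. That pattern neither proves that necrosis is responsible nor isolates the effect of density, because timing and scoring unit also changed.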